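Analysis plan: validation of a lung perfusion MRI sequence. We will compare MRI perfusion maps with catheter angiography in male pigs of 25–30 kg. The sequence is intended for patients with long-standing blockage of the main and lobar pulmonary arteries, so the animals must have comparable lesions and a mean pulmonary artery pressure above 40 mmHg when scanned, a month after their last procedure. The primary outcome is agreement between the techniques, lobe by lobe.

Agreement is assessable only if proximal obstruction persists. Because clot dissolves and microspheres lodge peripherally, we will embolize with long silk alone. Each session will deliver 15–30 size 0 strands, 15 cm long, flushed singly with saline. Three weekly sessions will treat left, right, then left, sparing the right cranial lobe as our perfused reference. We anticipate a mean pressure near 50 mmHg four weeks later. Since supporting evidence is limited, pilot angiography and necropsy will verify plug position before the main comparison begins.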